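When a blank generates signal, subtracting it throws away real results. Washed red blood cells, for instance, can burst in buffer alone, while added protein protects them, probably by coating surfaces. A mildly damaging protein may therefore score zero against buffer, because the blank has supplied damage of its own.

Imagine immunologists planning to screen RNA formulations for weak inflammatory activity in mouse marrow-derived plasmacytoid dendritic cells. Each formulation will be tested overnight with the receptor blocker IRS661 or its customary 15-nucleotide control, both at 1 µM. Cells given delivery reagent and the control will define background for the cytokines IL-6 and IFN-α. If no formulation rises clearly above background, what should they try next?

Their zero contains an additive, and an additive that excites the system can swamp faint responses. The control oligonucleotide corresponds to the buffer, and cytokine release to burst cells, so inflammatory formulations might pass as harmless. Only the logic is shared: in this case, the plainer blank is the more trustworthy.

Though the evidence is slim and the mechanism unknown, this "inactive" control can induce both cytokines by itself. It also increases IL-6 driven by the RNA stimulant polyU, while looking innocent on polyU-driven IFN-α. The next run should replace it with 1 µM scrambled IRS661, identical in length, composition and backbone but without the inhibitory motif. Before screening resumes, that scramble must read neither higher nor lower than vehicle for either cytokine, in medium, in delivery reagent and with complexed polyU.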